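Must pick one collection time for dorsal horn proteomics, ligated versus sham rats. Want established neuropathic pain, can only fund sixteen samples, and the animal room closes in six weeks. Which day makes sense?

Collect on day 14 after surgery, with eight ligated and eight sham rats. Assuming spinal nerve ligation, hypersensitivity is well established and stable by then, much of the acute surgical inflammation has settled, and there is plenty of published work for comparison. Day 7 is weighted more towards the early injury and microglial response. Days 21 to 28 are better if your question is specifically about late maintenance, but leave little room for setbacks.

If you remove the transverse process, day 14 shams may remain hyperalgesic despite normal thresholds, which might shrink some protein differences. This varies between labs, so before calling them recovered, grade responses to forces well above threshold and compare the change in area under that curve with naive rats'. If recovered shams are essential, day 28 is the better bet and just fits.

Use the first week for acclimatisation and the start of the second for habituation and two baselines. Operate later that week and collect in week four. Test blind on days 7 and 13, so that you confirm persistent hypersensitivity without stimulating the paw just before collection. The day 7 check also leaves just enough time to repeat failed surgery, provided replacement rats are already in the room.

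If your approval allows, operate on about ten ligated rats and nine shams, since your funding limit is on samples. Set inclusion criteria beforehand, such as a threshold below 4 g with no foot dragging for ligated rats, and choose randomly among those that qualify. Run one rat per sample, without pooling.

Take the ipsilateral dorsal quadrant of L4 to L6, identifying segments by tracing the roots, because they lie well rostral to the matching vertebrae. Practise on a spare carcass first, as inconsistent dissection can swamp the biological difference. A brief cold saline perfusion reduces blood proteins. Snap-freeze after a consistent interval and store at minus 80 °C, balancing groups across surgery days, collection order and preparation batches, and randomising the run order.

Freeze the contralateral quadrants and dorsal root ganglia too. They cost almost nothing to keep, and will let you follow up hits after the room has closed.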